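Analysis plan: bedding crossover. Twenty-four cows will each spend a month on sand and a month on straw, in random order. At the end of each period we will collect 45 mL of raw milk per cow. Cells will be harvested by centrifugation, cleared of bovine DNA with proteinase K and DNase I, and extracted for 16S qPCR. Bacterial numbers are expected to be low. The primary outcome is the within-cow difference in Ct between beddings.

The natural first choice is to spin the milk and then loosen the clotted casein pellet with a brief EDTA treatment. Even with enough chelator on paper, this leaves Ct about 1.6–2 cycles higher than preventing the clot, probably because residual casein hinders proteinase K.

We will therefore mix each sample with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE before the first spin (13,000 × g, 20 minutes, 4 °C). Any clotted pellet will be flagged. The order will be identical in both periods, since a switch could mimic a three- to fourfold change in load.

For each cow, the straw-to-sand signal ratio will be (1 + E)^ΔCt, where E is amplification efficiency and ΔCt is the sand Ct minus the straw Ct. Extraction blanks will define background, and template dilutions will reveal inhibition.

Evidence for the size of the EDTA effect is limited, so before enrollment we will run both orders on replicate aliquots of one milk.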